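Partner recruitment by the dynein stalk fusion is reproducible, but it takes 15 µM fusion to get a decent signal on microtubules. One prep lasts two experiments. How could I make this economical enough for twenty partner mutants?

I'd shrink the reactions and read out the partner by fluorescence. At 15 µM, a 10 µL reaction uses 150 pmol of fusion, so twenty mutants in triplicate plus controls need about 12 nmol. That is 0.7 mg for a 60 kDa fusion.

1. Check the fusion's boundaries and microtubule affinity, since a weak stalk register, as in yeast Dyn1 3015-3309, can reduce both binding and recruitment. If it binds poorly, lower the salt to 25 to 50 mM or use a strong-binding version. For yeast, graft Dyn1 3097-3220 directly onto the seryl-tRNA synthetase coiled coil. If the partner needs the native stalk, use a 3019-3309 fusion (alpha register) with a K3077C/A3250C disulfide, under non-reducing conditions. The saving depends on the partner, so test wild-type recruitment first.
2. Pellet 10 to 20 µL reactions in small polycarbonate tubes at about 100,000 g for 10 minutes at 25 °C. Mark the outer wall, since the pellet may be invisible.
3. Give the partners a common fluorescent tag, or use a quantitative western. Start at 100 to 200 nM partner, because better detection may let you use much less fusion.
4. Titrate 2, 5, 10 and 15 µM fusion with wild-type partner and about 5 µM microtubules. Unbound fusion holds partner in the supernatant, so excess can cost you signal. Choose a point below saturation, where weakened mutants will show.
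5. Screen all twenty at one condition in duplicate, then titrate only the informative few. Include wild type in every spin, and run each mutant without fusion to catch aggregation or direct microtubule binding.

If you have TIRF access, try labeled partner on fusion-decorated microtubules in 5 to 10 µL channels. This works best when poor signal is the limitation, though a very weak partner interaction will still be hard to see. If recruitment doesn't require microtubules, biolayer interferometry with immobilized fusion uses only micrograms and shifts the protein demand onto the partners. Confirm those hits by pelleting.

Should 15 µM prove unavoidable, grow one larger batch, pool it and snap-freeze single-use aliquots, which also removes prep variation from the comparison. Before starting the panel, check that a thawed aliquot reproduces your wild-type result at the smaller volume.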